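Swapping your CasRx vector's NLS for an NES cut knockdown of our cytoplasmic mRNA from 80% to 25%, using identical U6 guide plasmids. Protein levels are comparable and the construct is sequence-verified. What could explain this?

The likeliest explanation is that CasRx and its guide are now in different compartments. U6 transcripts stay largely in the nucleus, where NLS-CasRx can bind, process and protect them. The NES version spends little time there, so much of it may have no guide despite normal protein levels. Nuclear CasRx can also cut your mRNA before export, so a cytoplasmic target doesn't require a cytoplasmic enzyme.

There are two lesser possibilities. Your guide's site may be covered by ribosomes or proteins in the cytoplasm, or even absent from the mature mRNA. Alternatively, the new tag may impair the enzyme's activity.

If you just need knockdown, go back to the NLS version, which is the usual configuration for CasRx. If you need cytoplasmic activity, I'd proceed in this order:

1. Map the guide onto the spliced transcript. If it binds an intron or crosses an exon-intron boundary, redesign it within an exon.
2. Express the guide from a U1 cassette, so that it is capped and exported. Use the human U1 promoter (about 400 bp), an A as the first transcribed base, the direct repeat, your spacer (23 nucleotides), the native U1 downstream region (about ten nucleotides) and the 3' box. Omit the whole snRNA body, including stem-loop 4 and the Sm site, which drives nuclear re-import.
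3. Compare U1 with U6 by transient transfection, each against its own non-targeting control. Include CasRx with neither NLS nor NES, which can outperform the NES version. U1 guides are unproven in viral vectors or animals.
4. If knockdown stays weak, transfect a chemically protected synthetic guide with the same spacer, starting at about 25 to 50 nM, into cells already expressing NES-CasRx. Measure RNA after 24 hours, including a non-targeting guide and NLS-CasRx with its U6 guide. Restored knockdown points to guide supply. You can then use synthetic guides for short experiments, or for sustained knockdown try a shuttling CasRx (two NLSs, one NES) that collects guides in the nucleus. Staining for the tag will show the balance.
5. If that fails, test three or four other sites, including the 3' UTR. Failure at all of them, with good guide delivery, suggests the fusion is at fault, so remove or move the NES, or add a flexible linker.

The fallback is PspCas13b-NES, preferably with U1 guides, since nuclear retention of U6 guides limits it too. It needs its own direct repeat after a 30-nucleotide spacer, so your CasRx guide plasmids won't carry over.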